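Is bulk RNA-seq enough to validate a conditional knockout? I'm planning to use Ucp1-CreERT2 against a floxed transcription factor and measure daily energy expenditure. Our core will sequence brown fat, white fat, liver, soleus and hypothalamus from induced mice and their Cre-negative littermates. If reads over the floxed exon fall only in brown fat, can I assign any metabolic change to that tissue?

Not on that evidence alone. Sequencing shares a limit with qPCR, in that it reports on the pieces you dissect, and extra depth cannot supply a missing tissue. With the Ai9 reporter, your driver can show recombination in a small share of choroid plexus cells, and none of your libraries targets that structure. Cre activity is the likely cause, but reporter background is possible, as is activity too weak to affect your allele.

Breed your exact driver to Ai9 and reproduce your age, housing and tamoxifen conditions, with uninduced and Cre-negative controls. Scan the organs under a fluorescence stereomicroscope, open the brain to see the plexus, and section positive areas. Any extra site belongs in your description of the line.

Since energy expenditure is a whole-animal trait, also test plexus DNA from several treated mice of each genotype for your recombined allele. Collect it before touching brown fat, and verify by dilution that the PCR detects a fraction smaller than the labelled one. Should you find deletion that could account for the phenotype, try local deletion or an independent driver before assigning it to brown fat.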